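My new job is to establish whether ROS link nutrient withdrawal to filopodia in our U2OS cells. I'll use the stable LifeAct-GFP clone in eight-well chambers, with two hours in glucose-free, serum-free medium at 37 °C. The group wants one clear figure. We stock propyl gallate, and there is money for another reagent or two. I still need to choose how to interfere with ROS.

The tempting move is to add something that reacts with oxidants and assume that they are gone. But reactions have products. If I consume a precursor by turning it into the working signal, I have helped the pathway along. I need to ask of each reagent what goes in and what comes out.

With propyl gallate, superoxide probably goes in and H₂O₂ comes out, as with superoxide dismutase. Superoxide released outside a cell hardly crosses the membrane, whereas peroxide can enter. That is the likely reason why 20 µM propyl gallate enhances filopodia formation in starved U2OS cells while leaving fed ones alone. On its own, it would give me a figure that seemed to rule out the very link I'm testing.

Catalase takes H₂O₂ to water and oxygen, so that is what I'll buy. My central comparison will be starved wells with and without 60 µg/mL, plus a heat-inactivated control. For the converse, fed wells will get 0.2 mM H₂O₂ or nothing for two hours. The remaining three wells get propyl gallate: fed, starved, and starved with catalase. Ethanol will be equal throughout.

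If, across independent repeats, catalase blocks induction, peroxide imitates starvation, and the propyl gallate excess vanishes with catalase, I'll attribute the response to extracellular H₂O₂.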